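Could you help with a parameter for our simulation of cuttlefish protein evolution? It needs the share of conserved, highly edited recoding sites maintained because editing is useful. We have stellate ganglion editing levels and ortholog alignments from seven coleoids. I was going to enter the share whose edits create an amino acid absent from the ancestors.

Estimate that parameter from missing G substitutions, keeping restorative sites, since ancestry establishes only past tolerance of G.

Call ancestral editing without the tested species. Among N strong recoding sites, at most NA prefer A: the strong synonymous count times the recoding-to-synonymous ratio among weak sites. Valueless editability predicts at least NA × RN + (N − NA) × RS substitutions, using background nonsynonymous (RN) and synonymous (RS) A-to-G rates. Remove a never-substituting share of N until the simulated median matches your count. Enter that share.

Published findings conflict, so recalculate under different species sets and ancestral editing rules.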